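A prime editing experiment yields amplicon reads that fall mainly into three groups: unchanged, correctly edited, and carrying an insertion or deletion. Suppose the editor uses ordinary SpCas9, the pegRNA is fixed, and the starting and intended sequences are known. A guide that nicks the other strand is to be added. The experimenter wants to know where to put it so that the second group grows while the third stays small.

Many indel reads arise when both strands carry nicks at the same time. The benefit of a second nick, however, comes after the edit is written, when it steers repair toward copying the edited strand. Delaying that nick should therefore retain benefit while reducing damage.

Sequence can supply the delay. If the edit creates a guide's PAM or changes its protospacer, preferably within about ten bases of the PAM, a guide matching the product acts mostly after editing. This is PE3b.

Such a guide must overlap the edit, leaving few possible positions. In random sequence, NGG occupies one position in sixteen on a given strand, so often none fits. Admitting NAG makes that one in eight, and SpCas9's weak activity there can suffice.

It follows that you should scan the edited sequence, opposite the pegRNA protospacer strand, for both PAMs, and test edit-specific guides at any nick distance before settling for NGG guides that also nick unedited DNA.

This argument cannot guarantee activity, and direct evidence for NAG is scant. Sequence replicates with untreated and pegRNA-only controls, accepting a guide only if correct reads increase over pegRNA alone and indels stay below your ceiling.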